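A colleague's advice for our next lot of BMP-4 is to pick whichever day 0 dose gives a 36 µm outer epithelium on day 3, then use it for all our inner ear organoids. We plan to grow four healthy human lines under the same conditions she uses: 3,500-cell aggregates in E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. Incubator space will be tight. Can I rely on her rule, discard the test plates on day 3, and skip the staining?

No, keep the plates. Her rule is a sound starting point: raising BMP-4 thins the day 3 layer, and one dose from one lot works across several healthy lines. Recalibrating is also sensible, given that a lot change can apparently alter the dose up to sixteenfold. But outcomes are mixed among labs, so both the 36 µm target and the shared dose need confirming in your cultures.

To save space, run the full series in just one line, using 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. On day 3, average three thickness measurements from each of about ten aggregates per dose, and note which doses fall around 30 to 42 µm. Carry all seven groups to day 21, then count aggregates bearing CDH1-, TFAP2A- and SOX10-positive vesicles. That tells you whether thickness picked the best dose.

Next, grow the other three lines at the best-staining dose and stain those on day 21 too. Commit to that dose for each line that passes, and titrate any that fails.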